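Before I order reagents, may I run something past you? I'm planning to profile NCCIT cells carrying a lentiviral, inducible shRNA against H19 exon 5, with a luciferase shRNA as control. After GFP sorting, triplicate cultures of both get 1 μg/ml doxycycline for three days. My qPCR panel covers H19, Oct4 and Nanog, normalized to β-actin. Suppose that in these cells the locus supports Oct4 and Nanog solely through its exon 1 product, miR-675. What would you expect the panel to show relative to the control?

I'd expect H19 to fall clearly, with Oct4 and Nanog staying close to the luciferase control.

My first thought is whether knocking down H19 would take miR-675 with it, since they come from the same transcript. For that to happen, the hairpin would have to destroy the RNA before the microRNA precursor was cut out. But Drosha excises that precursor in the nucleus, during or soon after transcription, whereas shRNA-loaded Argonaute works mainly in the cytoplasm. So you're mostly destroying exported H19 that has already escaped processing. Could the hairpin hit the precursor or mature microRNA directly? No, those come from exon 1 and lack your exon 5 target. Transcription continues, so the supply of miR-675 should remain largely intact over your three days.

Under your assumption, then, Oct4 and Nanog keep the product they depend on, and both should read near one relative to control after β-actin normalization. You'd see a successful H19 knockdown while the locus went on supporting both genes.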